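A spectroscopist would naturally assume that when the infrared band of free amide groups weakens, those groups have formed hydrogen bonds. Yet in certain light-oxidised amides, a few radicals weaken it considerably, probably by each associating with many unoxidised molecules. A signal that can vanish in two ways exaggerates either one taken alone.

**Exercise**

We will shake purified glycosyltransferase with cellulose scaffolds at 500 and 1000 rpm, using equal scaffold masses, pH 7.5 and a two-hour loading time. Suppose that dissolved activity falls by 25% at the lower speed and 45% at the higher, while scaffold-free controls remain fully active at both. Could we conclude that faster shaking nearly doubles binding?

**Solution**

The conclusion converts a vanished signal into a single process, so any second process inflates it. Dissolved activity matches the free amide band, immobilization matches hydrogen bonding, and inactivation matches oxidation. Faster shaking might simply destroy more enzyme, and the two percentages are only upper bounds.

Enzyme that stays dissolved can be inactivated by agitation with a scaffold, even though the controls lose nothing. Apparent yield can be about double the truth, and apparent effectiveness about half. At each speed, therefore, measure the protein offered and the protein in supernatant plus rinses, with a scaffold-shaken buffer blank and a check for precipitate. Compare binding by the fraction of protein removed. Obtain effectiveness by dividing the rinsed scaffold's activity by the activity that this much protein had at the start.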